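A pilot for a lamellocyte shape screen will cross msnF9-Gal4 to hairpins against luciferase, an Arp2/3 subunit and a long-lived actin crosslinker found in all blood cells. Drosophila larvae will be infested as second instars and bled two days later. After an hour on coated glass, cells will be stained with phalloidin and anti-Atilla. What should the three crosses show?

The design gives a durable protein very little time to disappear. When its synthesis is interrupted, a protein declines only as fast as it is degraded or diluted, so an early measurement can miss even an essential function.

Because msnF9-Gal4 starts during differentiation, the crosslinker will probably still be present, and its cross may resemble the luciferase control. The Arp2/3 cross should look normal too, for a reason that timing cannot predict: loss of this complex, or of WAVE, alters the shape of plasmatocytes but not that of lamellocytes. The likely outcome is three similar samples, with no way to distinguish an unimportant gene from a failed knockdown.

The pilot should be run with Tep4-Gal4, which is active in prohemocytes and continues in lamellocytes, where it exceeds the marker driver atilla-Gal4 in strength. The Arp2/3 hairpin should give way to one against frl, Rac2 or Cdc42. Expect stellate cells from that cross, with lower circularity (4π × area / perimeter²). The crosslinker's result remains open, and a negative counts only if staining shows it largely gone from lamellocytes while adjacent plasmatocytes retain it.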